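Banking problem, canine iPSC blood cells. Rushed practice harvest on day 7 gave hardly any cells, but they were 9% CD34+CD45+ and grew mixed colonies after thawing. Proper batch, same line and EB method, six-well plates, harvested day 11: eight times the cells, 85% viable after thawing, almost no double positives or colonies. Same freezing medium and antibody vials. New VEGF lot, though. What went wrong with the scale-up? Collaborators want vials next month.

I suspect the harvest day more than the scale-up. In attached canine EB cultures, CD34+CD45+ cells can peak around days 6 to 7 after plating, as round cells first appear, and vanish by day 9. Floating cells keep accumulating but are maturing, mostly into erythroid cells if you use EPO. Losing both markers and colonies argues against a staining fault.

The VEGF lot comes second, followed by EB size or crowding if those changed. Freezing is less likely, though 85% viability can hide selective progenitor loss. Thaw a day 11 vial and check total CD45 and a cytospin. Erythroblasts, which lose CD45, or maturing myeloid cells would support a late harvest, whereas mostly non-blood cells would suggest poor induction or overgrowth.

The window may differ with your line and protocol, so start a six-well run now and sample daily on days 5 to 9, comparing the new VEGF with the old lot or another known good one. Include a few wells set up exactly like the practice run. Keep floating cells at medium changes, and test the gently dissociated adherent layer too, since emerging progenitors may still be attached. Do flow and colony assays before and after freezing, and choose by progenitors per well, since total cell number is misleading.

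Given the deadline, set up enough extra wells to bank on days 6 and 7 without waiting for the colonies, and get your numbers from more plates. Allow two weeks for a post-thaw colony test before shipping, and warn your collaborators that the first vials may be small and the progenitors are probably primitive-like. Keep the day 11 batch, but don't send it as progenitors.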